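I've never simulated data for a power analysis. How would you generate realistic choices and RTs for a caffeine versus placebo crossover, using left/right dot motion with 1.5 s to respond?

I'd simulate from a drift diffusion model, for example in PyDDM.

- With noise fixed at 1, start with drift 1.5, boundary separation 1.3 and non-decision time 0.35 s, giving about 88% accuracy and 0.68 s mean RT.
- Draw participants with respective SDs around 0.4, 0.2 and 0.05.
- Add session noise, say 0.2 for drift, since omitting it inflates power.
- Assume caffeine raises drift by 5, 10 or 15%, counterbalance order, and generate 300 trials per session, treating RTs over 1.5 s as misses.
- Practised people may demand less evidence as time runs out, so also try wider bounds collapsing linearly to zero at the deadline.

Tune these guesses to pilot data if possible. Collapse isn't universal, so check for rare misses and accuracy falling to roughly chance near 1.5 s. Run your planned analysis on 1000 datasets per sample size, trying 20 to 100 people. The proportion significant is your power, and a zero effect should return about 5%.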